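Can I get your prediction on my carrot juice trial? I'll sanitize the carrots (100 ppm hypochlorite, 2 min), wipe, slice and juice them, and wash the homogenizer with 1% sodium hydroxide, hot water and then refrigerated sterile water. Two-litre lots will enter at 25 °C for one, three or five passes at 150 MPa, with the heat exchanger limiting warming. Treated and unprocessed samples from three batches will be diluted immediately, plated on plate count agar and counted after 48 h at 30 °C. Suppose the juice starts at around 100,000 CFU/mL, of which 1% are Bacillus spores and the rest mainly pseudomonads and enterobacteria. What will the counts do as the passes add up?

Let's follow a pseudomonad into the machine. Before it meets any pressure, could leftover cleaning agents or handling remove it? Hypochlorite remaining on wiped carrots is quickly consumed by the juice's organic matter, and the alkali has been rinsed out twice, with traces buffered by two litres of juice. Even 100 mL of retained water would dilute the count by only about 5%, or 0.02 log, and ordinary pumping barely harms bacteria. We would need losses of severalfold to confuse the result, so handling is an unlikely explanation.

Our cell is then compressed to 150 MPa and driven through the valve, where shear, turbulence and cavitation tear at its envelope. It also warms by roughly 25 to 35 °C, briefly reaching 50 to 60 °C before cooling. Gram-negative rods are vulnerable to this, and we might roughly expect 90% to die per pass. Prompt plating leaves the survivors little time to multiply.

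A Bacillus spore has a much easier trip, because its coat, cortex and dehydrated core withstand both the mechanical stress and that heat. Could it germinate and then die on a later pass? Pressures in this range can trigger germination, but generally over minutes, whereas our spore spends seconds at most under pressure. Some may germinate between passes, but most would have to do so to shift the count substantially. Once on agar at 30 °C, the spore has 48 hours to germinate and form a colony, so we count it with everything else.

We should therefore see a steep fall followed by a plateau near 1,000 CFU/mL. As rough estimates, the 100,000 CFU/mL will become around 10,000 after one pass, 1,000 to 2,000 after three, and about 1,000 after five. The early slope is the least certain part, but total reduction should level off near two logs, with mostly Bacillus on the final plates.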